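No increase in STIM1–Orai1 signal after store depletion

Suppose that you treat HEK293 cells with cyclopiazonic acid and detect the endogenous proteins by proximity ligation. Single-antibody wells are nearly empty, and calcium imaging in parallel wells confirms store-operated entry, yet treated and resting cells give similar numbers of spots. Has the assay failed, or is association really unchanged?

Neither conclusion follows yet. Depleting stores can make these spots larger with no detectable gain in number, possibly because neighbouring signals merge. Evidence for a truly flat count is thin, and some labs see clear increases, so find out which happens in your hands.

1. Confirm that the images are unsaturated and that amplification times matched.
2. Segment the spots again. As an untested starting point, apply one threshold throughout each experiment, switch off watershed, and loosen size and shape filters.
3. Export each cell's spot count, spot intensity and total spot area. Divide total area by count to obtain mean spot area.
4. Repeat at slightly higher and lower thresholds to see whether the answer holds.
5. Compare resting, depleted and single-antibody wells processed together, preferably in three independent runs.

If all three measures stay flat, recheck drug delivery, antibodies and signal saturation before accepting that association is unchanged. Otherwise, adopt the measure that responds most reproducibly as the primary readout for subsequent experiments, and report count, area and intensity together.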